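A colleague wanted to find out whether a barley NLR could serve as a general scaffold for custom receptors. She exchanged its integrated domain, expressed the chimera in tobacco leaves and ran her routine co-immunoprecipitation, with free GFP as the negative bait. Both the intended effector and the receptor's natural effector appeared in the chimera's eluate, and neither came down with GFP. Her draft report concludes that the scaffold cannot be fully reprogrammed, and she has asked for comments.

The usual approach treats loss of the old band as the test of reprogramming, but this assumes that the effector associates only through the exchanged domain. Any retained region could recover it, directly or through another protein, without switching the receptor on. Free GFP lacks all those regions and cannot settle the matter.

The experiment needed a scaffold with no integrated domain from the start. She should build one by fusing the flanking sequences, then compare it with the native and chimeric receptors against each effector at similar input levels. Calorimetry with the purified replacement domain will address direct binding.

Above all, her conclusion should rest on cell death in the presence of the helper NLR, checked against omissions of helper and of effector. If only the intended effector activates the chimera, the scaffold has been reprogrammed. A natural effector band that persists without the domain then reflects association elsewhere. The precedent is slim and comes from rice, so her own deletion must show whether barley behaves likewise.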